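A drop of oil prepares the tiny hole across which a nanopore membrane is formed. Hexadecane mixed with silicone oil works for pure lipid, but a lipid-polymer blend can leak, possibly because leftover oil disturbs the seal. Hexadecane alone suits both. A material can therefore look defective simply because it was given another material's preparation.

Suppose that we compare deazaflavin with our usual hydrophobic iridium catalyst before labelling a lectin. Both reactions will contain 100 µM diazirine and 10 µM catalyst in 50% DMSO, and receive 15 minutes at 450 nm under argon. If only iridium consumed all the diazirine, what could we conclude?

Like the oil mixture, this solvent serves the established candidate, leaving deazaflavin in the blend's position. The result would establish a winner in 50% DMSO only, and would not justify dropping deazaflavin. Light drives deazaflavin to oxidise DMSO to dimethyl sulfone, which hastens catalyst loss and masks its real activity. Unlike hexadecane, buffer does not suit both candidates, so proceed as follows.

1. Keep hydrophobic iridium in 50% DMSO, or use a water-soluble analogue in buffer.
2. For deazaflavin, mix 980 µL of phosphate-buffered saline with 10 µL each of 10 mM diazirine and 1 mM catalyst in DMSO.
3. Sparge with argon for 10 minutes.
4. Irradiate for 1, 2, 5 and 15 minutes, and assess deazaflavin from these samples.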